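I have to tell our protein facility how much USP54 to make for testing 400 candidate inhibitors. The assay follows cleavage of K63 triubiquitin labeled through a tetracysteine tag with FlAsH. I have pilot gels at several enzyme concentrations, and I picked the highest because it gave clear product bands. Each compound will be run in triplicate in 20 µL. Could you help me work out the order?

Hold the order until you have changed the substrate. FlAsH impairs USP54, so your chosen concentration probably includes enzyme that merely offsets the dye. You could order too much and then rank compounds against an already hindered enzyme. The size of the penalty is unsettled, so you cannot simply scale your figure down.

1. **Establish the real requirement.** Titrate USP54 against 3 µM unlabeled triubiquitin, starting near 300 nM, in room-temperature PBS with 5 mM DTT. Coomassie gels will give you a provisional concentration for the facility.

2. **Assemble replacement chains.** Use an acceptor ubiquitin in which a short tail with a lone cysteine replaces the final glycine. React it in tenfold excess with 180 µM K63 diubiquitin, plus E1, UBE2N/UBE2V1 and Mg-ATP, at 37 °C. When no diubiquitin remains, purify by cation exchange.

3. **Attach TAMRA.** Give the trimer 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP. After an hour at room temperature, add DTT to 5 mM, dialyze and run size exclusion.

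4. **Confirm that the new label is harmless.** Before any further optimization, check by Coomassie that labeled and unlabeled chains are consumed equally fast in matched reactions. If they are not, resist adding enzyme. Trace the cause with tagged chains lacking dye and with unlabeled chains plus free dye.

5. **Fix the screening conditions.** With your compound solvent present, sample over 1 to 60 minutes, run 4–12% Bis-Tris gels, and record fluorescence before staining. Fit the fraction of trimer left to exp(−k_obs·t). An endpoint near 0.2/k_obs gives roughly 20% conversion, where inhibition is not obscured by substrate running out.

6. **Calculate the order.** Your 1,200 reactions total 24 mL. Multiply that by the validated concentration. If it proves to be 300 nM, you need 7.2 nmol, plus an allowance for controls, repeats and pipetting losses.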